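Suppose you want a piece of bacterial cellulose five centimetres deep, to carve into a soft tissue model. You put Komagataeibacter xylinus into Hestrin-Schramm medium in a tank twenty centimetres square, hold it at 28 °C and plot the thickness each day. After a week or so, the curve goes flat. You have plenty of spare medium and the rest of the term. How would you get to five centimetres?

Most of you will say to feed it gently from above, and that does sustain growth. But your pellicle is a raft that keeps getting heavier. Even a millimetre a day can swamp it, and the bacteria build another raft on top. Try carving that, and the sheets slide apart.

So moor the first one. Before inoculating, mount woven stainless steel mesh rigidly and level, then bring the culture just up to it. The cellulose has to grow into the holes, which is why their size matters so much. You might choose 0.2 millimetres for easy peeling, but the pellicle would just lie on top. Choose two millimetres, and you tear more away at harvest. Aim for one. That figure is a qualitative guide, so try neighbouring sizes if your conditions differ.

Once the pellicle has formed, leave the mesh alone and add a millimetre of medium daily. For our 400 square centimetres, that is 40 millilitres. Allow about two months, then slice downward and check that the layers hold together.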